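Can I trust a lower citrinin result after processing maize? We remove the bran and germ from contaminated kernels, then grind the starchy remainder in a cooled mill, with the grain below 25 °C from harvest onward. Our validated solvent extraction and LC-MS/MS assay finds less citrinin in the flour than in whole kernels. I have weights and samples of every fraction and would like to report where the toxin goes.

Yes, use your normal assay. Starch-bound citrinin is a concern after heating, such as baking, when you would digest with α-amylase and look for decarboxylated sugar conjugates. Your grain stayed below 25 °C, so that thermal chemistry does not apply, and removal with the bran and germ is the natural explanation. Assay each fraction, multiply its concentration by its mass, and compare the sum with the amount in the starting kernels. Homogenize well, check spike recovery in each material, and report the distribution.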